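A hasty reader, finding a regulatory protein's binding sites unremarkable among variants that alter DNA accessibility, would call that protein unimportant. Yet it may act in just one cell type, its signal swamped by regions from the rest of the tissue.

Likewise, a weak ligand can activate the receptor TIE2 only where blood-vessel cells touch. A blot of whole cells looks nearly flat, probably because most of the receptor remains inactive. In each case, a local effect shrinks when measured together with unresponsive material.

**Exercise**

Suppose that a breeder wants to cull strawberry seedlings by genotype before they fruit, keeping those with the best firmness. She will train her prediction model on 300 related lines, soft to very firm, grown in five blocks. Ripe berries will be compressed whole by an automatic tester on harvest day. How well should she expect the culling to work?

**Solution**

This reading also merges distinguishable parts, inviting dilution. The berry corresponds to the whole tissue or cell, and its skin or flesh to the place where a gene acts. Predictions may therefore be weak, and good seedlings discarded. Blending is only a proposed explanation, but on limited evidence compression can predict worse than touch.

She should have jointly trained assessors rate skin and flesh on separate nine-point scales, using three berries per plot, and adjust for assessor and date. Both ratings should drive the culling unless the tester equals them in heritability and in accuracy over about 100 random 80:20 training and test splits.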